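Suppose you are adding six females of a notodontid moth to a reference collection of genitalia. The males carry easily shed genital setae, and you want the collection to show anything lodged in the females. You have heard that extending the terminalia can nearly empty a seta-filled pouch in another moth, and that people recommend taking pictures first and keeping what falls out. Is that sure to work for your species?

**1. What happens in the other moth?**

Female Micrallo minutus have a pouch on either side of the papillae anales. A pouch full of loose setae loses most of them when the last segment is extended, so later pictures show too few. The movement itself is the likeliest cause, ahead of handling or currents in the dish.

**2. Is the remedy certain to work in a notodontid?**

No. Paired pictures reveal the loss in M. minutus, but your species may have no pouches, or may shed setae at an earlier step. In your first females with lodged setae, photograph the same view retracted, after handling in fluid without extension, and after slow extension. Count the setae released at each stage.

**3. What should you do with these six?**

Inspect and photograph each one retracted, before brushing, squeezing or flushing. If setae escape, try documenting them ahead of the step that frees them, and keep each side's contents in a labeled vial for comparison with both sexes. If slow extension reveals neither pouches nor lodged material, finish the preparation normally.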